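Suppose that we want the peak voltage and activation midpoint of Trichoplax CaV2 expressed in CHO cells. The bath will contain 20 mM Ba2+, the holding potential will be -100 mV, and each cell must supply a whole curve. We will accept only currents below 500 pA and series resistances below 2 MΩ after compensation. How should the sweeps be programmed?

Series resistance is the customary concern, but these limits keep the voltage error under 1 mV.

More important is that the curve is assembled from consecutive trials on one preparation. Its points are comparable only if the preparation starts every trial in the same condition. Where a loss carries over, the graph records the order of the trials along with the variable on its axis.

Here the trials are depolarizations, and the loss is in the Ba2+ current. An ascending series would under-read the more positive steps, probably pulling both the peak and the midpoint negative. The channel would seem easier to open than it is.

Trichoplax CaV2 currents in Ba2+ diminish with successive pulses even after 60 s rests at -100 mV. The mechanism is unknown, but a brief, strong hyperpolarization prevents the loss. In every sweep, record a short baseline at -100 mV, step to -200 mV for 50 ms, and go directly to the test voltage, trying 200 ms first. Cover -50 to +80 mV, resting for 30 s at -100 mV between sweeps. Before collecting curves, repeat a +10 mV step with this prepulse and confirm that both peak and leak hold steady.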